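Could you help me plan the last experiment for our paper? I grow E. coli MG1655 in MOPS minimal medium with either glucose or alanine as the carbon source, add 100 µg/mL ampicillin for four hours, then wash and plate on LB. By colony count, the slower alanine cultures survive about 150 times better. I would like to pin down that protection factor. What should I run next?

Colonies come only from survivors that can also grow on LB agar. Wall-damaged cells often cannot, so your glucose counts could be tens of times too low while your alanine counts are accurate.

Wash pretreatment and treated samples, then make at least three tenfold dilution series in the matching drug-free MOPS medium, out to sterile wells. Wait through lag plus about 28 doublings, until no new wells cloud. Read a most probable number table and divide treated by pretreatment counts. Plate alongside for each carbon source, and use the liquid estimates if they disagree.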